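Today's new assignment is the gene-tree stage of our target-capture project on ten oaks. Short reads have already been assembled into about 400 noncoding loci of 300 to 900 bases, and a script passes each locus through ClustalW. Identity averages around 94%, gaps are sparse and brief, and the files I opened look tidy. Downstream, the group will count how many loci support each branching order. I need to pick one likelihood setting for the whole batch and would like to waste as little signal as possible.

Capture sequencing gives me many loci, but ClustalW still decided what shares a column in every one of them. That matters if I try to extract extra signal with a column-wise indel model. The aligner merges columns, so that what should be gaps become mismatches between unrelated bases. The model, assuming homology and no more than one insertion per column, fits a false history to them. Even in files this tidy, that can turn a healthy gain into a slight loss, and running hundreds of loci simply repeats the exposure.

Our tally uses branching order alone, so I will provisionally set gaps to missing. Before launching, I want a pilot, because the expected edge is small and has little backing beyond simulations of small trees with one single-residue model.

First I need the distribution of gap lengths. Each gapped column counts separately, so three-base gaps can nearly cancel the benefit even with perfect alignment, and a long tail can reverse it.

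Next I will evolve artificial loci along known ten-tip trees and save their true alignments. Then comes the essential part, which is deleting every gap and sending the sequences through our own script. Its output is what must resemble the oak loci in identity and gap content.

I will then analyze both versions of each locus both ways. With I and M as the fractions of correct topologies under the indel model and missing-data treatment, the relative change is 100 × (I − M) / max(I, M). Resampling the simulated trees with replacement gives an interval. I will switch only if the realigned value is convincingly positive, which is most plausible where substitutions and gaps both sit near 2%. A win confined to true alignments is one our pipeline cannot collect.

Should anyone later want relative branch lengths, I will reopen the choice using branch score distance on trees rescaled to a mean branch length of one. The indel model's lead on that measure can outlast realignment.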